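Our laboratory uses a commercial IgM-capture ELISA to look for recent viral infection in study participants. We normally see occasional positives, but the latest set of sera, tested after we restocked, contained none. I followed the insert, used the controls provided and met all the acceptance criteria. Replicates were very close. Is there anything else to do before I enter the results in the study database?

Yes, repeat the set with a serum independently confirmed to contain IgM against your virus, plus a known negative. Pick a positive that sits modestly but reliably above the cutoff, as a strong one may survive a considerable drop in sensitivity. Enter negatives only from runs in which it reads positive.

The reason is that some kits make their positive and cutoff controls from biotinylated IgM. This material sticks to the capture antibody and takes up streptavidin-enzyme directly. Should the antigen or detection antibody fail, the acceptance criteria are still met, while infected participants give reproducibly blank wells. How many products work this way is uncertain. You can check yours by running its controls with and without those two reagents and seeing whether the colour remains.

Before spending study material, try the new stock on 8 to 10 characterised sera ranging from negative through weak to strong, beside the previous lot if any remains. If it misses known positives, contact the supplier and retest everything affected with a working assay. From now on, include and chart your independent control on every run.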